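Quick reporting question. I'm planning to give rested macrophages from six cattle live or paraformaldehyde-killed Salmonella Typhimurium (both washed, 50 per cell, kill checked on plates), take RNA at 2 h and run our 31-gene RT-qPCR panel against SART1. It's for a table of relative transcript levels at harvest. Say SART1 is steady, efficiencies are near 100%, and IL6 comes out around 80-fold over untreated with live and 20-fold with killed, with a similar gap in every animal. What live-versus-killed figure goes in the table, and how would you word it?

Let's start with what cancels. Both treatments are normalised to SART1 and to the same animal's untreated cells, so dividing 80 by 20 removes the untreated baseline and leaves 4. At near 100% efficiency, we have shifts of about 6.3 and 4.3 cycles, a comfortably measurable two-cycle gap. Even a noisy, barely expressed baseline drops out of that comparison.

Next we can ask whether the doses stay matched. Salmonella can double in roughly 30 to 40 minutes, so after a lag, and depending on washes or antibiotics, 50 live bacteria per cell could become a few hundred while the killed dose stays at 50. That could contribute to the gap, although 50 per cell is already a strong stimulus and IL6 is unlikely to scale proportionally. Growth is part of what the live treatment does, so it would matter for a claim about potency per bacterium but leaves transcript levels at harvest correctly measured.

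We might also lose some macrophages to live infection within two hours. Losing half would delay both IL6 and SART1 by about one cycle at equal culture input, leaving their ratio unchanged. With SART1 steady, we have no sign of a reference shift anywhere near the two cycles needed to explain the result.

So we enter about 4-fold for live versus killed, or a log2 difference of 2, calculated as the geometric mean of the six within-animal ratios with its confidence interval. We could word it as: "At 2 h, SART1-normalised IL6 mRNA was approximately fourfold higher in macrophages exposed to live than to paraformaldehyde-killed S. Typhimurium (approximately 80-fold and 20-fold over untreated, respectively; input of 50 bacteria per cell; six cattle)."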